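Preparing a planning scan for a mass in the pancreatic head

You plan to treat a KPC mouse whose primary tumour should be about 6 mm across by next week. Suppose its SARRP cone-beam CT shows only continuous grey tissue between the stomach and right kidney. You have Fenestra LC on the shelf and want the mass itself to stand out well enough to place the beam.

The usual response is to inject contrast and rescan in the same session, but an hour after Fenestra LC you will see vessels with no clear tumour margin. Raising the projection count without contrast will not reveal it either.

Allow the agent time to collect in the tumour. Give it intravenously and bring the mouse back about 24 hours later. Expect a patchwork of bright and dull tissue, distinguishable from the bright liver and spleen by its shape and site. Plan the beam around that whole mass, keeping the dull areas inside the target.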